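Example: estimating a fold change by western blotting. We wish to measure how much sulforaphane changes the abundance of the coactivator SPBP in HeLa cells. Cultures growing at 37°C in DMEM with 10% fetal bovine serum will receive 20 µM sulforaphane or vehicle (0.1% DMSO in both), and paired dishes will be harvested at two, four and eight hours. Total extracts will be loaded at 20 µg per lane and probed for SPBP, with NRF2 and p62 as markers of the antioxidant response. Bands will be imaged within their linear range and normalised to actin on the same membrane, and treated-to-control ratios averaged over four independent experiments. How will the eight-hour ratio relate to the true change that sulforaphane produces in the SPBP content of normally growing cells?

The first place your ratio could depart from the truth is in the dish, since DMSO can itself affect gene expression. Both cultures receive the same 0.1% for the same time, however, so a solvent effect is not credited to sulforaphane. To mislead you about normally growing cells, DMSO would have to substantially change their baseline SPBP or their response to the drug. That is a concern at around a percent or more, but unlikely at 0.1% for eight hours in complete medium.

Next, SPBP has to get from the cell to the membrane. It is a large nuclear protein that associates with chromatin, so a mild lysis followed by clearing could leave some in the pellet, and a change in chromatin binding would then resemble a change in abundance. Your total extracts include that pool, so movement between compartments should not matter. Some SPBP will also remain in the gel during transfer, but neighbouring lanes should lose about the same fraction, which cancels in the ratio. Only a treatment-dependent loss would bias it, and nothing here suggests one.

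Finally, the band is divided by actin, with equal protein loaded. A spurious twofold increase would require actin to halve as a share of total protein. Sulforaphane at 20 µM can slow proliferation and eventually cause apoptosis, but actin is abundant and long-lived, and eight hours should bring little change in it or in protein per cell. Imaging within the linear range preserves the proportionality at the last step.

Your eight-hour ratio should therefore be a fair estimate of the true fold change in SPBP at that dose and time, within ordinary western blot scatter and with no substantial bias in either direction. A ratio of two would mean roughly twice as much SPBP, and increases in NRF2 and p62 would confirm that the treatment worked.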